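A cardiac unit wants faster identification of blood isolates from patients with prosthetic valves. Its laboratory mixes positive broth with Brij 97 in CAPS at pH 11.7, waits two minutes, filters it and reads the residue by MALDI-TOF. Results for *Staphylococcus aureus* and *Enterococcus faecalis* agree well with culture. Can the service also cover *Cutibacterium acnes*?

Approving *C. acnes* because other Gram-positive species work would promise an identification that may never come. To see why, follow the protein that produces the spectrum.

Suppose the filter would retain N cells without buffer exposure. If a fraction R remains after exposure, and a fraction T reaches the target, then:

Cells on the spot = N × R × T.

The preparation assumes R is near one. However, this buffer reportedly lyses *C. acnes*, thick wall notwithstanding, and often *Neisseria meningitidis*. Their proteins drain away. As R approaches zero, no later extraction can restore the signal.

Since wall type cannot supply R, measure it for each species. Expose equal portions of a blood-free suspension to buffer or saline for two minutes, filter, and count intact cells microscopically:

R = cells retained after buffer ÷ cells retained after saline.

If only the saline portion identifies, use colonies from anaerobic subculture of untreated broth for *C. acnes*. The mechanism is unconfirmed and laboratories differ, so verify coverage in seeded bottles containing blood, alongside *Escherichia coli*.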